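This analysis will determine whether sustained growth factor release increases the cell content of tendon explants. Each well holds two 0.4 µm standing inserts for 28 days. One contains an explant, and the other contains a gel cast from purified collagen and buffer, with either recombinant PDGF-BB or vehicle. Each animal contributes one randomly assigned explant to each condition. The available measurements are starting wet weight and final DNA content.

We will divide DNA by starting weight, calculate the treated-minus-vehicle difference for each animal, and report the mean with its paired 95% confidence interval.

When a neighboring gel contains fibroblasts, they can reach the recipient within weeks and inflate its DNA. Reports are inconsistent across labs, so users of cellular gels should check for a source marker in their recipients. Our gels contain no cells, making such tracing unnecessary. We will interpret additional DNA as the explant's own response to the released factor.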